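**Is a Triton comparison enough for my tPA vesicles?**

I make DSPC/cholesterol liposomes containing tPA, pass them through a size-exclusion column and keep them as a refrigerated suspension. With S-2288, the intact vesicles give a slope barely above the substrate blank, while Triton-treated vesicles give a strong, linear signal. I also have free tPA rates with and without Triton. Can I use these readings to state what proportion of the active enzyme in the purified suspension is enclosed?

**Best answer:** Go ahead with the standard latency calculation, **100 × (1 − intact/corrected lysed)**. Subtract blanks first and use dilutions where rate tracks concentration. To correct the lysed rate, multiply it by the free tPA rate without Triton divided by the free tPA rate with Triton.

This calculation fails when substrate gets to the enzyme in unopened vesicles. That can happen with reconstituted, freeze-dried echogenic liposomes, where the intact sample is already quite active and detergent may add little. One then measures enclosure as activity protected from the protein inhibitor PAI-1.

Your intact sample is almost silent. If enclosed tPA were cleaving an appreciable amount of S-2288, you would see it in that very reading. Your membranes are keeping enzyme and substrate apart, and PAI-1 would have almost no signal to sort out.

Substrate access differs among labs and formulations, so look at the intact rate again whenever you change the process. Also label your result as applying to the purified suspension, since loading yield would require comparison with the tPA you originally added.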